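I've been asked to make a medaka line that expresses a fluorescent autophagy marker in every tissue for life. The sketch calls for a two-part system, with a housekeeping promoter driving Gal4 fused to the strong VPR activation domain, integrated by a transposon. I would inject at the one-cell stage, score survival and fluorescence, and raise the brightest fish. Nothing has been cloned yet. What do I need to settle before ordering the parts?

The activator comes first. In zebrafish, Gal4-VPR expressed from ubiquitin B through Tol2 kills practically every embryo by day five at only 15 pg of plasmid. The protein is responsible, and its DNA-binding domain matters: most embryos tolerate QF-VPR, with comparable early reporter signal. Medaka with my promoter may respond the same way.

With nothing built, choosing QF-VPR and a QUAS responder is a cheap precaution. For a pilot, I'll inject matched Gal4 and QF drivers at 15 pg and at my working dose, each with transposase and its reporter. A frameshifted driver will separate protein toxicity from needle damage. I'll score health and signal through day five and on to hatching. Transposase has to be in the mix, since leaving it out hides the problem in zebrafish.

I also need to avoid very high doses, where QF-VPR itself does some harm to zebrafish, and confirm that each stable line is bright enough to show autophagic puncta. I'll order QF-VPR for the line and limit the Gal4 construct to the pilot.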